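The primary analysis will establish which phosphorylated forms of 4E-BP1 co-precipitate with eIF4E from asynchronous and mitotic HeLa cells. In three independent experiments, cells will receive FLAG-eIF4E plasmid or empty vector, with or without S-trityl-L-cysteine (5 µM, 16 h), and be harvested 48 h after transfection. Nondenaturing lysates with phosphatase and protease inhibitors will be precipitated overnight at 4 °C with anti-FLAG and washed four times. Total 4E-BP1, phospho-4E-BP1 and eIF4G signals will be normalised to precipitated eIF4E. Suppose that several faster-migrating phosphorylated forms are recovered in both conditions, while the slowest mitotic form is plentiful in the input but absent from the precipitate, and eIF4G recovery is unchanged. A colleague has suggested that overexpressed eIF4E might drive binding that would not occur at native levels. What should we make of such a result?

I would first ask which way overexpression could push this result. Extra eIF4E favours complex formation, so it could recover weakly binding forms of 4E-BP1 that would be mostly free at native levels. But the central observation is that an abundant form fails to bind despite that encouragement. Excess bait cannot readily explain its absence, and the faster forms recovered from the same lysate show that the bait works and discriminates. The colleague's point could affect how much of each faster form is bound, but it would hardly create this selectivity.

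I also wonder whether the slowest form could bind and then be dephosphorylated overnight, reappearing as faster bands. That would require nearly complete conversion in the cold with phosphatase inhibitors present, which seems unlikely. Keeping an input aliquot alongside the beads overnight would check it cheaply. Loss during washing is possible, but selective loss would itself mean that this form binds more weakly, as expected for hyperphosphorylated 4E-BP1.

Then I consider the unchanged eIF4G. It need not rise when one 4E-BP1 form stays unbound, since other forms still bind and surplus eIF4E can soften competition between the two partners. I would therefore keep that conclusion to the complexes measured, without inferring translation rates.

Provided the empty-vector precipitates are clean, I would take the result at face value. Several less heavily phosphorylated forms of 4E-BP1 can associate with eIF4E in both conditions, whereas the slowest, hyperphosphorylated mitotic form does not detectably associate, and mitotic arrest leaves eIF4G recovery unchanged. The result doesn't identify which phosphate prevents binding. A cap-analogue pull-down from untransfected cells would be useful if native proportions are wanted, but the main conclusion doesn't depend on it.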